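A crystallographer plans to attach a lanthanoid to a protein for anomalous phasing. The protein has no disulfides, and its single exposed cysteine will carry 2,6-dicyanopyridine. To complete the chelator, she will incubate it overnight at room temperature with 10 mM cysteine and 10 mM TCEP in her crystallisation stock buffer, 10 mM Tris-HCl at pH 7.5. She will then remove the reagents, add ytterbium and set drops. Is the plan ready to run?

The familiar objection, that a night under reducing conditions could break structural disulfides, does not apply to a protein that has none.

A weaker point is that a buffer chosen for a later purpose is doubling as a reaction medium. Correct pH does not make buffers interchangeable. Where the reactants bear charges, dissolved salt may influence the rate, and conditions adequate for kindred reactions can fail.

In this case the reactants are free cysteine and a protein-bound dinitrile. Their condensation is slow and salt-dependent, possibly because ions reduce repulsion between them. Although the magnitude may differ among proteins, she should expect neither nitrile to react in her buffer, and only one if she merely adds 300 mM NaCl. Her crystals might then lack an ordered ytterbium, and she could blame tag flexibility after weeks of screening.

The plan needs a separate condensation step with both salt and concentrated aminothiol. She should incubate 50 µM conjugate in 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. Transfer to crystallisation buffer should wait until the intact mass shows both additions, together 208 Da above the conjugate.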